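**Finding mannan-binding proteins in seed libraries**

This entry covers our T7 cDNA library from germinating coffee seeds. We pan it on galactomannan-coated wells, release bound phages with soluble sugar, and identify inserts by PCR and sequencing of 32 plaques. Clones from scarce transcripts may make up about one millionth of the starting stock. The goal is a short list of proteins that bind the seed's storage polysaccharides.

1. Fix the number of rounds before starting. Use log(target odds/starting odds)/log(E), where a fraction f has odds f/(1−f). Assume a net enrichment, E, of 10–15 per round, because glycan binders can accumulate slowly. Going from 10⁻⁶ to 10% takes about five rounds, so allow eight to cover scarcer clones.

2. Do not stop at the customary third round to preserve variety. The desired clone would make up only 0.1–0.3%, and 32 plaques would miss it about nine times in ten or more.

3. Run a known binder diluted into insertless phage at several ratios, down to the rarest you seek. The assumed E is only a tentative guide, and plaque PCR of these controls supplies your own value.

4. Swap 3% BSA and 5% skim milk every second round, since prolonged selection can favor blocker binders.

5. Archive each lysate, because late pools may retain very few sequences.

6. Sequence inserts whose sizes recur, then assay the purified proteins multivalently. Binding can be weak, and enrichment alone does not prove it.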